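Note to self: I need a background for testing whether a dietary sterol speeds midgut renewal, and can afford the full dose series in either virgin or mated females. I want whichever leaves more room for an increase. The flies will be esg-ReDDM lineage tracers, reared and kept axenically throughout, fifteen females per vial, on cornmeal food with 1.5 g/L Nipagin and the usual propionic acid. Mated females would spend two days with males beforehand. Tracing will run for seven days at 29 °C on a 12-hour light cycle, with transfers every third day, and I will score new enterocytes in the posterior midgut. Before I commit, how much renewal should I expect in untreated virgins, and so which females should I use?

With ReDDM, new enterocytes keep the stable red nuclear label after losing the progenitor's green signal, so your baseline is everything that differentiates over seven days. You want that fraction low, with progenitors still able to respond.

Mating normally drives stem cell division and midgut growth through juvenile hormone and ecdysone, leaving virgins with the quieter gut. That expectation comes from flies carrying microbes, so the question is whether it survives axenic rearing. The mating signal comes from seminal fluid and the female's own hormones, and should not need bacteria. Removing microbes also removes a stimulus for division, which should lower the virgin baseline further.

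The food could undermine that if it irritated the gut. However, 1.5 g/L Nipagin with propionic acid is an ordinary preservative load. Axenic larvae may develop more slowly on it, but that gives little reason to expect heavy enterocyte loss in adults. Tracing at 29 °C speeds turnover somewhat, but is standard for this system, and a week is too short for much age-related dysplasia in young flies. Fifteen females per vial with regular transfers should cause little stress.

The opposite worry is that axenic virgins might be too quiet to respond. Their stem cells should remain competent, though, and if the sterol acts partly by supplying ecdysone synthesis, mating could mask its effect. Two days with males would also introduce variation in mating time and egg production.

Use virgins for the full dose series. I would expect untreated posterior midguts to show scattered new enterocytes, roughly 5 to 15 percent of the total after seven days, with some guts showing almost none. As one precaution, give the controls and every dose the same amount of sterol solvent, since a small vehicle effect would show against that baseline. I am fairly confident virgins leave more room for an increase, but the percentage is only a reasoned estimate.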